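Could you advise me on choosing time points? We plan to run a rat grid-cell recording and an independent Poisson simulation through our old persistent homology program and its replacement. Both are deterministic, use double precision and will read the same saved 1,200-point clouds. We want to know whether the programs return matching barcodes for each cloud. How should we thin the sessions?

Most people would worry about run-to-run variation, but deterministic programs remove that concern.

What catches my eye is a single thinning rule for data of different origins, since a shared setting can flatter whichever candidate it suits. Indeed, random time points weaken a recorded torus and strengthen a plain Poisson one, while the most active vectors do the reverse, probably because only the recording has shared oscillations.

To mislead you, though, that effect must fall differently on the things being compared. You are comparing two programs on identical points. A faint torus should be equally faint in both outputs.

Take an ordinary random sample of 15,000 movement vectors from each dataset, reduce it to 1,200 points as usual, and save it once. Give both programs the same settings and check that births and deaths agree within numerical tolerance.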